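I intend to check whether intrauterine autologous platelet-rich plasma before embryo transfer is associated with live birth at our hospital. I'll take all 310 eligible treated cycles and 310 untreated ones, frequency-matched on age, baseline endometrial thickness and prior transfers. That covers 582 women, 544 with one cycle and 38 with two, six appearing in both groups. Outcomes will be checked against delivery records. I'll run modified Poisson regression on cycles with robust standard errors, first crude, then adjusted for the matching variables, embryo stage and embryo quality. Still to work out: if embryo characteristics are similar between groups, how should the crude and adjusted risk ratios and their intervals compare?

It helps to follow the embryo through a cycle. It sits in culture while the uterus receives the plasma, is graded, spends a few minutes in the catheter and only then meets the treated endometrium. Its recorded stage and quality therefore cannot reflect exposure to the plasma, so adjusting for them should not remove part of a treatment effect. Just use the grade at transfer, after warming for frozen embryos.

Two embryos transferred to the same woman do meet much the same uterus, so their outcomes may be correlated, and ordinary robust errors on cycles ignore that. However, only 76 of your 620 cycles come from repeat patients. Even perfect correlation would inflate the variance by only about 12%, or the standard error by 6%. At a more plausible correlation of roughly 0.2 to 0.3, the standard error rises by 1 to 2%, and the six women in both groups offset that slightly. Clustering on woman is easy and worth specifying, but it would matter only for a borderline result.

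For adjustment to move the estimate much, a covariate must both predict live birth and differ between groups. You have balanced three by matching, and the embryo variables are similar by assumption. Risk ratios are also collapsible, so adding balanced predictors does not systematically push them away from one, as happens with odds ratios.

You should therefore expect nearly identical crude and adjusted risk ratios, with the adjusted interval about the same width or slightly narrower. As a rough guide, live-birth rates near 30% give a standard error of 0.12 on the log ratio, so both 95% intervals would run from about 0.79 to 1.27 times the estimate. Their agreement would reflect balance on these variables, and would not exclude confounding by unrecorded reasons for offering treatment.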